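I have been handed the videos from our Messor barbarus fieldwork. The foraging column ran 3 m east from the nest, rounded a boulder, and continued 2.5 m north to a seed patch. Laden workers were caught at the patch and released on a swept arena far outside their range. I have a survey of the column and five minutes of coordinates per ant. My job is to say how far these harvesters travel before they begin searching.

An ant that walked out along a bent route can turn onto its next leg even without pheromone or familiar views. If I cut each track at its first sharp turn, I could place search a whole segment too early. I need the headings after that turn.

First I will overlay the route on the arena, with capture point on release point, to locate the fictive bend and nest. The inbound bearings are south, then west, each with a tolerance of ±arctan(half-width/length).

I will split the full tracks at turns over 60° sustained for at least 20 cm, measuring every heading from its own segment's start. Each successive segment gets a Rayleigh test across ants, Z = nr², where n is the number of ants and r is the mean resultant length. Uniform headings would fit search, although a small sample could hide direction.

The deciding step is to compare each directed segment's 95% confidence interval with the bearings of both legs, the bend, the nest and the release point. West supports retracing, north suggests backtracking, and an unmatched direction stays unexplained. I must not reject a westward turn because it comes after just 1–2 m, since ants may switch only 40–80% of the way to the bend.

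Early turns actually help, because they separate the nest direction from the inner leg's. I will compute each ant's nest bearing from its turning point as atan2(eastward offset, northward offset), then compare it with the observed heading in a paired circular test.

Identifying the trigger would take two controls before displacement. Some ants from the patch would spend 20 seconds at the bend, while others would walk the first half of the outer leg twice. Switching only in the latter would implicate path integration.

The evidence comes from one other species, so my own headings must settle this. Wherever they are missing, I will just write "reorientation".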